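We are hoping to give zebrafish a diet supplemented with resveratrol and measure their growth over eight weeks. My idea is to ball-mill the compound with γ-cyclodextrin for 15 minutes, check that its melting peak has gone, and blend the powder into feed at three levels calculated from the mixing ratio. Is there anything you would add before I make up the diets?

Measure the resveratrol content just before blending, since a missing melting peak says nothing reliable about quantity. With lipoic acid and hydroxypropyl-β-cyclodextrin, milling can leave a convincing-looking complex roughly a third short of drug, and spray-drying avoids that. The effect is not established for your pair, so check before changing routes. Run HPLC on several completely dissolved portions and on a small unmilled mixture dissolved whole. Fix the assay if that control misses full recovery. If the powder is low or uneven, homogenize, retest and dose by measured content. If it is consistently near 100%, keep milling and use your mixing ratio.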